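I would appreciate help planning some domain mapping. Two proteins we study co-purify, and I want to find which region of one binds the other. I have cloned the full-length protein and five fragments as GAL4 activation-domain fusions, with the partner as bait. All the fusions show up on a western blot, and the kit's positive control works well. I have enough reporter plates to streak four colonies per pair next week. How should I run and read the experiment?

Test 50–100 colonies individually for each plasmid pair, and record the fraction that activates the reporters. A real interaction can register in only about 5–20% of co-transformants. If a fraction p responds, n colonies all fail with probability (1 − p)^n, so four picks would miss a one-in-ten interaction about two times in three. Your blot and kit control cannot reveal this, and pooling colonies hides the fraction.

1. Start with the full-length pair, selecting co-transformants without tryptophan and leucine. Measure its fraction as described below, then size the fragment tests accordingly.
2. For a 95% chance of catching a responder, use n ≥ ln(0.05)/ln(1 − p). That means 59 colonies at p = 0.05. Take 100 wherever a negative will define a boundary.
3. Patch each colony lightly onto two gridded plates. One selects only for the plasmids, while the other also lacks histidine and adenine and contains X-α-Gal.
4. Handle equal numbers of both empty-vector controls identically to establish the background.
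5. Read everything on the same day, after three to five days. Divide the number of growing, blue patches by the number of viable colonies tested.
6. Compare each pair with its controls by Fisher's exact test. Six positives in 100 against none in 100 would give a two-sided P near 0.03. Add colonies if the count is borderline.
7. Accept an interaction when the excess recurs in an independent transformation, even if most patches stay blank. Report zero as "not detected", with a 95% upper bound of roughly 3/n.
8. Confirm infrequent positives another way, such as a pull-down of bacterially expressed proteins.

Do not read the fractions as affinities. The evidence for this behavior is narrow, so its prevalence is unknown, and the statistics are safeguards rather than validated cutoffs. Your full-length count will show whether it affects your pair.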